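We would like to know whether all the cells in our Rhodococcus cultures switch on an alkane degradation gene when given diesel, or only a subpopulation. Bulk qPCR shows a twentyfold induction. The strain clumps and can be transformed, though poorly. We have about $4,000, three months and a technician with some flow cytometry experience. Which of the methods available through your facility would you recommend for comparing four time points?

I would use HCR RNA-FISH against the transcript, read by microscopy. It measures expression in individual cells without transformation, and imaging lets you score cells in small clumps. In a flow cytometer, one bright cell can make a whole aggregate look positive, hiding the subpopulation you are looking for.

Order about 20 probe pairs if the transcript allows, checking them against related genes, since Rhodococcus often carries several alkB homologs. Add a 16S rRNA probe in a second color to flag impermeable cells, which would otherwise look uninduced. Also check a housekeeping mRNA, since abundant rRNA can label even in poorly opened cells. Put the target in far red and wash off residual diesel to reduce background. As rough planning figures, allow $1,500 for probes and reagents, $1,500 for imaging and $1,000 for repeats, subject to quotes and current facility rates.

Spend the first month optimizing on induced and uninduced cultures. Start with 30 minutes in 4% formaldehyde, followed by 70% ethanol and 10 mg/mL lysozyme for 30 to 60 minutes at 37°C, adding achromopeptidase if 16S labeling is patchy. Fix immediately at sampling, since bacterial mRNA can decay within minutes.

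Neither enzyme removes capsule or mycolic acids, so also try opening the envelope from the outside in, with RNase inhibitor: amylase plus pullulanase, SDS, proteinase K, achromopeptidase, brief 0.2 M HCl, then lysozyme. If obtainable, add the recombinant mycolate esterases lysin B and trehalose dimycolate hydrolase just before lysozyme. This Mycobacterium tuberculosis approach may not work in Rhodococcus, so compare housekeeping mRNA signal with and without it.

In month two, sample three independent cultures at time zero and at the rise, peak and late phase of your qPCR response. Include a no-diesel culture and a no-probe control. That leaves month three to analyze 500 to 1,000 16S-positive cells per sample. Look for a shift of the whole distribution versus a distinct bright group, and score clumped and free cells separately, since access to diesel may differ. Transcription comes in bursts, so some blank cells are expected even with uniform induction.

If housekeeping mRNA labeling is still poor after a month, switch to a promoter-GFP fusion with a constitutive second color. This is also better for live tracking or sorting, but poor transformation makes it the riskier first choice.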